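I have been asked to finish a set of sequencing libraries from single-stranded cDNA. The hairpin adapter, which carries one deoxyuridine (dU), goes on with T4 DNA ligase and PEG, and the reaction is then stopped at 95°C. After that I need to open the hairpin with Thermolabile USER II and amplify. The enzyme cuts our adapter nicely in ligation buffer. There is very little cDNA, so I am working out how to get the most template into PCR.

The usual shortcut is to pipette USER II into the cooled ligation, but that would open only about a tenth of my ligated molecules, and closed hairpins amplify poorly. Cutting free adapter tells me little about a finished, heated reaction. A column costs roughly a tenth of the product, perhaps more at trace levels, and lets most of the remainder open. So I will purify on silica that retains short single strands, elute in 16 µL water, add 2 µL each of 10× CutSmart and USER II (1 U/µL), incubate for 15 minutes at 37°C, and purify again. I will also confirm that our dU sits in the stem, which cuts better than the loop.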